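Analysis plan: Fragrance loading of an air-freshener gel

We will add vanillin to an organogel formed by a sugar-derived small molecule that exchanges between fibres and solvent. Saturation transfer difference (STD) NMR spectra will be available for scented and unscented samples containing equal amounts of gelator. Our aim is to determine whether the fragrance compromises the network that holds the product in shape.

Reduced gelator STD will not count as damage, because fibres have no fixed site count and reductions can accompany any stiffness outcome. We will first calculate solid fractions as 1 − visible/total concentration, using fully relaxed proton spectra and a coaxial standard. Carbon-13 cross-polarisation magic angle spinning of undried gels will test for rigid vanillin. Broad vanillin peaks with vanillin STD will be scored as probable incorporation. Stiffening will be predicted only if solid gelator also increases, and softening if dissolved gelator rises. Because this interpretation is unproven for our organogel, rheology will check each prediction.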